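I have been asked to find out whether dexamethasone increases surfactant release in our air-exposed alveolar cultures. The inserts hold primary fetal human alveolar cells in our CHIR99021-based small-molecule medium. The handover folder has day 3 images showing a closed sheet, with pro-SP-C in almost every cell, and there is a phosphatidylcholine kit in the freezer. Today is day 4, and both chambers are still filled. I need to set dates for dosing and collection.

Type II cells in these cultures accumulate after the sheet closes, and they accumulate better submerged than in air. If I lift now, I will be testing secretion in a layer short of the cells responsible for it, and I could mistake a weak signal for a weak drug. The pro-SP-C images cannot establish readiness, since nearly all these immature cells express it.

I will therefore keep medium on both sides until day 14, changing it every two to three days. Then I will remove the apical medium and allow a week for maturation. Dosing and collection will fall within days 21–28, with drug and vehicle inserts lifted together.

Support for those dates is narrow, and my lot may differ. I will stain submerged spares now and on days 7, 14, and 21, calculating 100 × HTII-280+ cells / total nuclei to locate the plateau. Counts per area will tell me whether the gain is real.

For the endpoint, I need phosphatidylcholine in apical washes, because homogenates alone cannot show release.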